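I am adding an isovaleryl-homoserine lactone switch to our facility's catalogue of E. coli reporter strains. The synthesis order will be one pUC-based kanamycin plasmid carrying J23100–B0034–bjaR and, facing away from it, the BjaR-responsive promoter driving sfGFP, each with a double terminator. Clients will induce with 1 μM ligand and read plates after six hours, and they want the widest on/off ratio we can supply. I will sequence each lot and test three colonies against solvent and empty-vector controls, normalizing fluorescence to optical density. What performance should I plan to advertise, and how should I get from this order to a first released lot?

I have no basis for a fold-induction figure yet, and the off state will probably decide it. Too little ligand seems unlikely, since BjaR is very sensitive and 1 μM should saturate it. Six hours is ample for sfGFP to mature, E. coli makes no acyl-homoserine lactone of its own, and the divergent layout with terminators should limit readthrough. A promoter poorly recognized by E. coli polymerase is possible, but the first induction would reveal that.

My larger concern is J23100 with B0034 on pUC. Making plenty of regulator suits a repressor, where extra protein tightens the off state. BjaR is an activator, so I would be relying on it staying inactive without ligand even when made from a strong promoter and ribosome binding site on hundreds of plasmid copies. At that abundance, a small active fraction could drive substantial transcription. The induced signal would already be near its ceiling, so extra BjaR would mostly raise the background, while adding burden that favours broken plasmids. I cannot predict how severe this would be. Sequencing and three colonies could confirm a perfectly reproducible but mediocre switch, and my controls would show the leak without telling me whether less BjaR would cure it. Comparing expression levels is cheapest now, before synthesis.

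How far down must the comparison reach to get out of the excess? With hundreds of gene copies, even a tenfold cut could leave more BjaR than a strongly expressed single gene would make. A series that stops there might never include the best switch, so mine should reach a hundredfold reduction and go beyond it. Less receptor may need more ligand, but 1 μM probably leaves room for that.

I will order three versions differing only in bjaR translation: B0034 as the reference, B0033 at nominally 1% of its strength, and B0033 with a weaker start codon. I expect one of the weak versions to win, although too little activator would eventually cost signal. I will compare their on and off values at six hours, confirming that 1 μM still reaches the plateau and reporting a lower bound if the off signal matches empty vector. The version with the widest reproducible ratio gets sequenced and put through my three-colony test, and I will advertise only that lot's measured range.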